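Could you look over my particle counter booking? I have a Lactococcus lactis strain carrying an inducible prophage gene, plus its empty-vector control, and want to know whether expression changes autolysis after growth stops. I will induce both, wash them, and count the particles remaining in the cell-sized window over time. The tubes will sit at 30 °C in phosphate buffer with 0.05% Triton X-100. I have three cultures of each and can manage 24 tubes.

Use those 24 tubes to put each culture through four conditions: 30 °C and 37 °C, both with and without Triton. Make 37 °C without Triton your main comparison.

If your gene acts through the membrane, detergent could override its effect, and no counter can recover a difference that the buffer has removed. Simply omitting Triton at 30 °C may leave too few cells lysing, which is why you also need warmth.

Wash and resuspend in 50 mM potassium phosphate, pH 7.0, then divide the suspensions between two water baths. Stagger the starts and count at regular intervals, continuing longer if counts barely fall. Subtract the buffer background and calculate percentage loss as 100 × (1 − Nt/N0), where Nt and N0 are the current and starting counts. Check microscopically for clumping or chain separation, since both alter counts.

Within each condition, weigh the strain gap against culture-to-culture scatter, then repeat another day. If your booking shrinks, keep the twelve warm tubes. Support for this design comes from one strain family, so your gene may show no effect.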